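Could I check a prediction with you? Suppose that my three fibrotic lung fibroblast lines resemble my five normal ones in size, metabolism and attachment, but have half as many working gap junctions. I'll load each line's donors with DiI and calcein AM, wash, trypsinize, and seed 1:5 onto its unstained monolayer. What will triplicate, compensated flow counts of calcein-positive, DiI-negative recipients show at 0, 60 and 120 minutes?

Calcein AM is cleaved inside the donors to a charged dye that leaves mainly through gap junctions, while DiI stays in their membranes. The donors must settle and dock channels before anything passes, which takes roughly tens of minutes. Dye then spreads to the cells they touch and onward through the monolayer. With size, metabolism and attachment matched, half as many working junctions should mean about half the initial flux.

Would that halve your counts? Not necessarily, because flow scores a cell as positive once it crosses a threshold, and that percentage levels off as the reachable cells fill.

So I'd expect both groups to be near background at zero minutes. At 60 minutes, both should have positive recipients, with clearly fewer in the fibrotic lines. By 120 minutes both will be higher, with the fibrotic lines still behind, although the gap will narrow if the normal lines approach their ceiling. Averaging the triplicates within each line, you should see reduced fibrotic transfer, though not an exact twofold difference.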